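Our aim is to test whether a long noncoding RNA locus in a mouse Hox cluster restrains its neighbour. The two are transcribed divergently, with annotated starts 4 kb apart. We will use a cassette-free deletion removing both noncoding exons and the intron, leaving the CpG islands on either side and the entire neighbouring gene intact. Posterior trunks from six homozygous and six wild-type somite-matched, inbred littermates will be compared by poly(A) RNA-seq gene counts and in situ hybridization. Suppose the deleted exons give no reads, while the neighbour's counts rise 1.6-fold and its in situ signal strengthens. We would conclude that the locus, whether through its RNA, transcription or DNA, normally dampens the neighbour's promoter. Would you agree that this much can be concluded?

If the locus dampens the neighbour's promoter, deleting it should increase initiation there, raising both gene counts and in situ signal. The observations fit. The question is whether they could also arise with that promoter's activity unchanged.

A selection cassette cannot be supplying transcription, since none remains. Inbred, somite-matched littermates address background and stage. A difference in dissection could shift Hox counts, but would not strengthen the signal in the embryo itself. Loss of a DNA element rather than the RNA is already allowed by the wording.

The remaining step is from more RNA containing the neighbour's sequence to more RNA starting at its promoter. The deletion removes sequence, but it also joins what lay on either side. Because the genes diverge, the CpG island beyond the noncoding gene's far end is brought to within roughly 4 kb of the neighbour's start. CpG islands often act as promoters, commonly in both directions. Any transcription heading from that island towards the neighbour formerly had to cross the noncoding locus, where it could have terminated. After deletion, it could run on into the neighbour, splice to its exons and use its polyadenylation site.

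Such a transcript would be captured by poly(A) selection, counted as the neighbour and detected by an in situ probe against the gene body. The deleted exons would still give no reads. An added transcript at about 60% of the normal message level would therefore reproduce every observation, in all six mutants, with no change at the neighbour's promoter. This has not been shown to occur, but the geometry makes it a real possibility, and neither readout identifies where transcripts begin.

The two explanations do differ in transcript structure. Release of the promoter predicts more RNA beginning at the normal start. Read-through predicts mutant-specific coverage on the neighbour's strand across the intervening DNA, or splice junctions joining upstream sequence to its exons.

The result as described would therefore show that the deletion increases RNA containing the neighbour's sequence, but not that the locus normally dampens its promoter. That claim should wait until the reads have been inspected for upstream transcription and a quantitative assay of capped 5′ ends shows an increase at the normal start.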